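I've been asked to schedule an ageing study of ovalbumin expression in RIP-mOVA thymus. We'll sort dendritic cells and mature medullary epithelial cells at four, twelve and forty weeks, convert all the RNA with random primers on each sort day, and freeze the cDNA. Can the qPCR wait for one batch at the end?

That commits every sample to a readout that merges contributors, and a merged reading exaggerates whichever one I name it after. Total sulfur overstates thiol grafting on a chitosan-coated gold surface in this way, because sulfur bound to the metal counts too.

Here, any antisense RNA would be counted as Ova message, and I might chart the ageing of expression that never existed. RIP-mOVA gives ordinary qPCR signal in several subsets, including dendritic cells, possibly for this reason. I can't borrow the restriction to mature epithelium seen in RIP-OVAhi.

Batching can work if I freeze RNA instead. Before the first sort, I'll validate separate reverse transcriptions: reverse primer for sense, forward for antisense, and none for self-priming. Then I'll compare sense copies above background across ages.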